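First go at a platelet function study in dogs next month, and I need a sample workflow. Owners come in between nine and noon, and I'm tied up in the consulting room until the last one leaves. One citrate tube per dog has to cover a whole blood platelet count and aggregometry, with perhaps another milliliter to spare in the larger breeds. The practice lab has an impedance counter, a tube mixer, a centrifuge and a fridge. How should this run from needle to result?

The main problem is the wait, since your samples would be anywhere from minutes to three hours old at noon, and platelet function changes over that time. I'd train a nurse to process each one on arrival at a fixed interval. Failing that, book study dogs into the last hour and test them in draw order.

You'll also need an aggregometer, which isn't on your list, as an impedance counter is a different instrument. I'd borrow a whole blood model, which needs little blood and no spinning.

1. Record medications, especially NSAIDs, and ask for an overnight fast where appropriate.
2. Draw cleanly from the jugular with a 21 gauge needle into a roughly 3 mL tube of 3.2% citrate. Fill to the line, invert gently several times and note the time.
3. Keep it capped, upright and still at room temperature, out of the fridge and off the tube mixer. Chilling can activate platelets. Even gentle continuous mixing clumps them and lowers the count in citrated human blood, and may do the same in dogs.
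4. Invert gently and count at a fixed early time, ideally within 15 minutes, because canine platelets tend to clump in citrate. Use dog settings, multiply by 1.1 and check a film for clumps.
5. Start aggregometry at a consistent time, say 60 minutes, at 37°C and in duplicate. ADP at around 10 µM and collagen at around 5 µg/mL are reasonable starting points to titrate from.
6. Finish within two hours if possible, and four at most. Reject clotted or underfilled tubes.

Put the spare milliliter into a small EDTA tube, filled after the citrate, as a check on the count. Keep citrate as the study count so all breeds are comparable. Watch for Cavaliers, whose large platelets are undercounted by impedance.

If you can only get an optical aggregometer, spin at about 150 g for ten minutes for platelet-rich plasma, then 2,000 g for the blank, though one tube may yield too little.

Before starting, test counts and aggregation in three or four dogs at 15, 30, 60, 120 and 180 minutes to see how much delay you can tolerate.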